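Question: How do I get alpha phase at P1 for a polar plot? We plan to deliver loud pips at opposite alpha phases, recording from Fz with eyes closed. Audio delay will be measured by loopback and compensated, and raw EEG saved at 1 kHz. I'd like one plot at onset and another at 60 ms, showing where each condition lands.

Best answer: People usually ask about sound-card delay first, but your loopback handles that. Look instead at what comes just after your second time point: a large response present in both conditions. Phase has to be estimated over a stretch of signal, and if that stretch includes a shared event, both answers can be drawn toward it.

With the usual zero-phase filter, the later auditory response probably does just this. Your first plot could show perfect opposition and your second a gap of around 40°, where a causal method gives around 170°. Readers would think you had missed.

That collapse doesn't indicate bad targeting, and a clean onset plot doesn't exclude it. Make both plots with the endpoint-corrected Hilbert transform. Cut the raw data at 0 ms for one and 60 ms for the other, set the causal band-pass to 0.75–1.25 times individual alpha frequency, and plot the final sample's angle. Quote accuracy from the onset plot. Expect nearly opposite means in the other, and say in its caption that filter lag makes it mostly a reflection of prestimulus alpha.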